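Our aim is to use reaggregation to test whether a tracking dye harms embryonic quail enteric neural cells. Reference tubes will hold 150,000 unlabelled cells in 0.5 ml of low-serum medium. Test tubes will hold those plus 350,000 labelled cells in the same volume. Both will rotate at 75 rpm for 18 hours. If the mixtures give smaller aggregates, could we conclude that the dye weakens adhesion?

Adding your test population also changes how crowded the tube is. Wherever clusters draw on a shared pool and merge poorly, crowding may seed so many that each ends up small, with no loss of stickiness.

That mechanism is unproven, but these cells do give similar diameters from about 0.17 to 0.5 million cells/ml and smaller ones at higher densities. Your reference is at 0.3 million and your mixture at 1.0 million. Even a harmless dye should therefore give smaller aggregates, in numbers beyond the rise in input, and you might reject it for apparently fragmenting them.

Self-limiting growth doesn't make diameter independent of cell input, so substitute labelled cells for unlabelled ones. After recovery from sorting and labelling, count out 45,000 unlabelled and 105,000 labelled cells per 0.5 ml. Then compare at least 50 aggregates per condition, tallying small or loose clusters separately.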